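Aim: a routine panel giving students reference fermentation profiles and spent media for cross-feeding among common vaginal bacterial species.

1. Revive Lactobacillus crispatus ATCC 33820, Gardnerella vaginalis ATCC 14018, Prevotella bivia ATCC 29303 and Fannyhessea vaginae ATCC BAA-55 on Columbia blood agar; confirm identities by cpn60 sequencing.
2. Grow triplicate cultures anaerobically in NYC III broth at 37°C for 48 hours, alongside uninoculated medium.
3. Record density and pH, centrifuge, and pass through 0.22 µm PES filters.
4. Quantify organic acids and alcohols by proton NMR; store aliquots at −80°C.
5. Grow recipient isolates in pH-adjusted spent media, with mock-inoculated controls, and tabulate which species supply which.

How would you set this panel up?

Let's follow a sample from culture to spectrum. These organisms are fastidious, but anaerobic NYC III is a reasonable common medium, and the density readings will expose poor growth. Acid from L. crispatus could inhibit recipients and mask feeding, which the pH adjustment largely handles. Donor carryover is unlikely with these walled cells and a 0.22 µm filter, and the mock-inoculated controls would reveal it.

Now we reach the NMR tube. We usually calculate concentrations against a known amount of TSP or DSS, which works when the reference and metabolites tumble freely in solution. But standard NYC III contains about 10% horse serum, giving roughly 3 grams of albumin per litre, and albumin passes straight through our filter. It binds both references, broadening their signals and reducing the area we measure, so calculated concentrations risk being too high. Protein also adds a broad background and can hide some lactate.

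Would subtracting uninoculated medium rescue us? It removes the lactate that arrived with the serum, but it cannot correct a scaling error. Fortunately, removing the protein before adding the reference deals with that.

Suppose, then, that the spectrum is accurate. What does it describe? It records one strain, while our table will name a species. Type status fixes a name and cpn60 checks it, but neither shows that the strain ferments as its relatives do, and none of our controls would flag a missing product.

Reasoning can expose that gap but cannot say which strain, if any, is unusual. Experimental evidence, though limited, points to an answer: the G. vaginalis type strain, ATCC 14018, releases no detectable formate, probably because its pyruvate formate-lyase gene has a premature stop codon. Other Gardnerella secrete formate, and an Eggerthella-like vaginal bacterium can consume it. Our students would get an unrepresentative profile and risk a false negative for any recipient that uses formate.

I would make two changes. First, use G. vaginalis UPII 315-A instead, adopting it once triplicate 48-hour cultures show formate above the medium blank. Second, pass only the NMR aliquots, including blanks, through prewashed 3 kDa filters before adding the reference.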